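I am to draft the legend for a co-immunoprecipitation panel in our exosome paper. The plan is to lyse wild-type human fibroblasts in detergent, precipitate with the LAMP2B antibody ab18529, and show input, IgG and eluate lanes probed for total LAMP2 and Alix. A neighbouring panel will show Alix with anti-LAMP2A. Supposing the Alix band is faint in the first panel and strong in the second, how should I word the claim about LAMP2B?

My first impulse is "Alix associates weakly with LAMP2B", but these lanes could not support it. In human cell lysates, ab18529 brings down substantial LAMP2A, and Alix co-precipitates with LAMP2A. My own view is that the antibody binds LAMP2A directly and Alix rides along, though I wouldn't rule out scraps of undissolved membrane as the source of a faint band.

What the figure needs most is a LAMP2A-specific blot of the anti-LAMP2B eluate. Total LAMP2 would look convincing whichever isoform was on the beads, and a clean IgG lane says nothing about which was captured. Our lot and our fibroblasts may behave differently, so I want to see this for myself.

First, I'll ask for one lysate split equally among our ab18529, anti-LAMP2A ab18528 and matched IgG. The input and all three eluates should be probed for Alix and for LAMP2A. If LAMP2A is higher in the ab18529 eluate than in the IgG eluate, I'll count the capture as mixed.

Second, in that event, I'll suggest we try the pulldown in fibroblasts lacking only LAMP2A, checking that LAMP2B and Alix are still in the input. Deleting the whole gene would remove our bait as well. If Alix still exceeds background there, I can write that its recovery does not require LAMP2A.

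Third, I need wording for the interval. If the blot shows mixed capture, I'll use this:

"Alix co-precipitates with an anti-LAMP2B antibody that also recovers LAMP2A. Equal portions of fibroblast lysate were incubated with ab18529, ab18528 or matched IgG. Input and eluates were probed for Alix and specifically for LAMP2A."

I'll request the extra blot today, and the draft will go round with Alix unassigned and with no mention of a LAMP2B–Alix complex.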